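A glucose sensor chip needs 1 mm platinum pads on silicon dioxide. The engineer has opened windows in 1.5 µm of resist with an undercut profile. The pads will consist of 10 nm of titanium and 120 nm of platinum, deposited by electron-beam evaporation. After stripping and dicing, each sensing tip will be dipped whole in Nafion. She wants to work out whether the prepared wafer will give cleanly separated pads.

Pads separate cleanly when the material in each opening is disconnected from that on top of the resist. The required wall height therefore follows from how the coating arrives.

Let a finished film have thickness d and area A. If it arrives as a layer of height h with solids volume fraction f, conservation of solids gives fhA = dA, so h = d/f.

For dilute spin-cast Nafion, f is about 0.003, and a 130 nm film implies over 40 µm of liquid. That could submerge a low wall until a continuous sheet forms. It is the plausible reason for starting Nafion liftoff with 15–20 µm resist.

Here, however, the patterned material is evaporated metal. It condenses directly as a solid, so f = 1 and h = 130 nm. The wall stands 1500/130, or nearly twelve, times higher throughout deposition, and the undercut shadows its sides. The Nafion comes after the resist has gone and never enters the calculation.

She should keep the 1.5 µm resist, evaporate the metals, soak in the usual remover and inspect the edges as normal.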